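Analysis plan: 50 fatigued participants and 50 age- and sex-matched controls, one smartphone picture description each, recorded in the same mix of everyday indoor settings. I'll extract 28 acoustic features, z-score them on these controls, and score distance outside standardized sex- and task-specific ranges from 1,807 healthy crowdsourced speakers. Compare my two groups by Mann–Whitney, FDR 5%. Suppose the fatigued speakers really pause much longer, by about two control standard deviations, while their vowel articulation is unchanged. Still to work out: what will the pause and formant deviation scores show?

Your scores will be zero inside the reference range, so the main question is whether the shift clears its edge. Assuming roughly normal features and comparably standardized ranges, a central 95% range ends near two standard deviations. About half of your fatigued speakers would then fall outside it, against roughly 5% of controls. With a 10th to 90th percentile range, the figures would be about 75% and 20%. Either contrast is ample with 50 per group, despite tied zeros and correction across 28 features.

Room noise can obscure pauses and disturb formant tracking, and the reference audio may differ from yours. However, standardizing on your own controls removes much of any shared offset, and both groups have the same mix of settings. Noise would need to swamp a large pause difference, which is unlikely in ordinary indoor recordings with intelligible speech.

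Expect clearly higher pause deviation scores in the fatigued group, very likely surviving 5% FDR, although some fatigued individuals will still score zero. Formant deviation scores should be mostly zero or small and similar in both groups, with no significant difference expected.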